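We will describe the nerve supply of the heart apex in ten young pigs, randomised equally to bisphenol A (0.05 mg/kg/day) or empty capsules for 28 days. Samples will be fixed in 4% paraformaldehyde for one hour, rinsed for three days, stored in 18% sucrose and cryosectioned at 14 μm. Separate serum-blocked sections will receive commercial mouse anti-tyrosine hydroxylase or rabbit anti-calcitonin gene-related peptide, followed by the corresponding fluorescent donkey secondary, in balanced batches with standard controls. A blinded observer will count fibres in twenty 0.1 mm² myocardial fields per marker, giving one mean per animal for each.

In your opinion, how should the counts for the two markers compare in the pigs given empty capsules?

Let's start with what we are counting: thin fluorescent profiles wherever antibody has settled. Tyrosine hydroxylase mainly marks sympathetic axons, which form an extensive network among ventricular myocytes and around vessels. Calcitonin gene-related peptide (CGRP) mainly marks sensory axons, which are much sparser in ventricular muscle and tend to follow vessels or lie near the epicardium.

Could something else look like a fibre? Antibodies can stick to connective tissue, and myocardium has its own fluorescence. If we imagine tissue with neither marker, we would mostly see diffuse muscle glow, broad connective strands and vessel walls, with few of the fine, beaded threads typical of axons. Young pigs also have little lipofuscin. Serum blocking reduces sticking, and omitting the primary reveals secondary binding and autofluorescence, although it cannot establish primary specificity. To erase the expected gap, the CGRP antibody would have to produce convincing false axons several times as numerous as the real ones, which is unlikely.

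Could we instead be hiding sympathetic fibres? Their density does fall from base to apex, but the apex remains well supplied relative to its sensory innervation. Brief paraformaldehyde fixation of small samples suits both antigens, so selective loss on the necessary scale is also unlikely.

In the pigs given empty capsules, we should therefore count clearly more tyrosine hydroxylase fibres than CGRP fibres, as a rough estimate by several-fold or more. We should find sympathetic fibres in most fields, while many CGRP fields will contain one or none.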